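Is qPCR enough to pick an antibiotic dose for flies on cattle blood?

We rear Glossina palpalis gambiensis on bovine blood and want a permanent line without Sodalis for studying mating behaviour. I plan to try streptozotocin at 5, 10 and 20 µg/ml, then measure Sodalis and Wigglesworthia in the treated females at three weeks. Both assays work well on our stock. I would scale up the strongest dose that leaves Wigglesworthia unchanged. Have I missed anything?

A normal Wigglesworthia reading can come from a sterile female. In G. morsitans morsitans, streptozotocin at 2.5–20 µg/ml leaves that symbiont's density intact, yet the ovaries degenerate and no larvae follow the first cycle. All three of your doses are in that range, so each could pass your test and still end breeding. Three weeks is also too early to see a missing second larva.

A steady 0.5 µg/ml keeps those flies fecund and gives offspring without Sodalis. That knowledge comes from just one colony on horse blood, so check it with your species and diet.

First, replace your series with something like 0.3, 0.5 and 0.8 µg/ml, plus a drug-free group. Dose every feed from emergence, roughly every other day. Mate the females when they are three to four days old and keep treating through their pregnancies. You do not need injections.

Next, count larvae per living female in each cycle against the drug-free group, continuing at least through the second. This is the essential measurement your plan lacks. Should a cage stop depositing, dissect females and run the Wigglesworthia assay. Shrunken ovaries with normal symbiont levels suggest that the drug is harming the fly itself.

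Hold on to all pupae, labelled by dose and cycle, and judge clearance in the flies that emerge. Use both microaerophilic culture and qPCR of a single-copy target such as exochitinase, with untreated flies as positives. For every other symbiont your stock carries, compare the ratio of symbiont to host genome copies with that in same-age controls.

Finally, take the lowest dose that delivers both clearance and continued breeding, and plan cage numbers from its actual output. Interbreed cleared offspring without the drug, verify the following generation and test again every two weeks.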